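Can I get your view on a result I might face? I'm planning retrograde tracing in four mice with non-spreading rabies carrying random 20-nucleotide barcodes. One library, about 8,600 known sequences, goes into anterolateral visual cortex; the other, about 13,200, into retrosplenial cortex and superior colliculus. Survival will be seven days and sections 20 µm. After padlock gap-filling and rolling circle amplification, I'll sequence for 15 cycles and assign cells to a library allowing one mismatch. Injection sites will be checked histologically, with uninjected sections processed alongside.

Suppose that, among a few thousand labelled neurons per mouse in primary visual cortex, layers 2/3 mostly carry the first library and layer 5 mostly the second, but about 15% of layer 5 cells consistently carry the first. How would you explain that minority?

You're reading only 15 of the 20 bases and allowing a mismatch, so I'd first ask how often a barcode could land in the wrong library. There are about a billion possible 15-mers, and each library entry accepts 46 of them: itself and 45 single-base variants. The first library therefore covers roughly 400,000 sequences, giving an unrelated barcode about a 0.04% chance of matching. That is around one cell in 2,700, hundreds of times too few to explain 15%. Uneven base composition would raise it somewhat, but nowhere near enough, and you can list and drop any ambiguous pairs beforehand.

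So, with the injections confirmed, I'd read that minority as real layer 5 neurons projecting to anterolateral cortex. Layer 5 contains both extratelencephalic cells, which supply the superior colliculus, and intratelencephalic cells, which project to other cortical areas. Your second library can label both classes, while the first should mainly pick up intratelencephalic cells alongside their layer 2/3 counterparts. A consistent minority like this fits the anatomy well.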